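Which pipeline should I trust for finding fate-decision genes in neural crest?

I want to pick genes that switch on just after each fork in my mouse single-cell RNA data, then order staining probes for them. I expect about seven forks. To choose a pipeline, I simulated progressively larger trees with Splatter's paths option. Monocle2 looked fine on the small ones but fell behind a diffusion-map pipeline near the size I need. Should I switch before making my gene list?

Most people would take whichever pipeline wins at seven forks, but that assumes the simulated cells still form the tree on their labels. Splatter lets new branches wander back beside earlier ones, and this gets more common with extra forks. Monocle2 can be much more vulnerable to the resulting false bridges than diffusion-map approaches. You could end up choosing probes on the strength of a simulator quirk.

Start by measuring the bridging. Colour cells by true branch and look for doubling back. Then find each cell's nearest neighbours and calculate what percentage of links connect branches that don't meet at a fork. Do this in normalized expression and in each embedding. If bridges appear everywhere, blame the simulation, and if they appear in one embedding, blame that embedding. Two or three dimensions are often inadequate, so add more as trees grow and see whether your answer changes.

Graph bridging against fork number, and accuracy against bridging at each fork number. Compare pipelines at sizes where bridges are rare, and list the rest separately. Let your own graphs set that boundary.

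Now do it all again with a simulator built differently, such as PROSSTT, keeping cells per branch equal across sizes. This is especially important if Splatter gives you no clean seven-fork trees.

For branch calls, use normalized mutual information, since wrongly splitting or merging fates would both spoil your gene list. For timing, count correctly ordered cell pairs (C) and reversed pairs (D), and take gamma = (C − D)/(C + D). Stay on the longest true trajectory, as parallel branches can't be ordered against each other.

Switch if the diffusion pipeline still wins on clean trees from both sources. Winning only on bridged trees matters if your real fates overlap or converge, in which case keep those tests. The evidence here is narrow and the bridging score is unvalidated, so rely on your own checks over any general ranking.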